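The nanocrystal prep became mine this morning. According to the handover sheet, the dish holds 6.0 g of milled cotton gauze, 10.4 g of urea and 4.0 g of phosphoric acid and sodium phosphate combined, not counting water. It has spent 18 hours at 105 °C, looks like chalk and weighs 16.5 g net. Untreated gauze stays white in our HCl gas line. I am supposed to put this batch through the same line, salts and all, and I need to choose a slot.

Can I take today's slot? The untreated gauze tells me nothing, because it carries no urea. This dish started with 20.4 g of solids and should finish slightly above 10.0 g once the urea has decomposed. It is still about 6 g too heavy. However clean it looks, it would go black on contact with room-temperature HCl, and I could never rinse that out.

So I will continue heating with the vent open and graph the weight twice daily. I must wait past the end of the straight stretch, since unstable decomposition products take most of another day to clear. I expect the graph to flatten between 55 and 72 hours, though those times come from a single formulation and my own curve gets the final say. Faint surface browning will not worry me.

Then I will blend it, leave it out to gain about 6% moisture, and expose a spatula tip. Blackening means more oven time. If the color barely deepens, the rest gets four hours at about 1.1 bar. I am booking the line for three days from now.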